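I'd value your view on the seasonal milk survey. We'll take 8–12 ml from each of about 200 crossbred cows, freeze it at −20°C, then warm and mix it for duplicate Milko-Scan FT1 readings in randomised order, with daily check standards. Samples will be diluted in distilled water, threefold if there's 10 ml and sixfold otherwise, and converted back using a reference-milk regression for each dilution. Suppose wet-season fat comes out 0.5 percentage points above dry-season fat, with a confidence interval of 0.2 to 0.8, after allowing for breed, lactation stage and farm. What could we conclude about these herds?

It helps to follow a fat globule from the udder to the instrument. During milking it tends to be held back, so the first milk is lean and the strippings are rich, often by several percentage points. That could matter if your collection method changed between seasons. With the same method throughout, ideally a portion of the whole mixed milking, there is little reason to expect a seasonal bias.

In the freezer, ice damages the globule's membrane, so some fat coalesces and some is exposed to lipase. One season's samples may also wait longer than the other's, which fresh check standards would not reveal. But on milk with roughly 4% fat, your difference would require about an eighth of the fat to go unmeasured in one season alone. Lipolysis at −20°C should have a much smaller effect, and warming to about 40°C with thorough mixing before dilution should redisperse most of the separated fat. Only visible oiling-off or clots concentrated in one season would worry me.

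The globule then meets distilled water, which dilutes it without dissolving its fat. Sixfold dilution does magnify reading errors, so an offset of 0.02 becomes about 0.12 points. However, your separate regressions address systematic error at each dilution. Any remainder would need to be large, and the dilutions very unevenly split between seasons, to produce 0.5 points. Adding dilution group to your model is an easy check.

You could reasonably conclude that milk from these herds is richer in fat in the wet season, by about 0.5 percentage points and plausibly by 0.2 to 0.8, after allowing for breed, lactation stage and farm. That is a seasonal association in concentration for the period surveyed. It does not identify feed, heat or milk yield as the cause, or show that the cows produce more fat per day.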